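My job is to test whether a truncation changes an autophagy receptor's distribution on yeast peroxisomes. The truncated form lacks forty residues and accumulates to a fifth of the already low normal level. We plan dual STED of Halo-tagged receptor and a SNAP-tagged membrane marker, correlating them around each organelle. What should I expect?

A low score here has two possible sources, and when groups differ in the unwanted one, a false effect appears. Picture memory tests have this flaw: calling a lookalike "new" counts as spotting a change, even when the original was simply forgotten.

My unwanted source is scarcity. The mutant's few dots will probably reflect chance detection, lowering its correlation even if its arrangement is normal. I could wrongly report a targeting domain.

STED can show where a scarce protein lives without giving a profile fit to correlate. I will put Halo, the denser label, on the marker for STED, and record both receptor forms confocally as GFP fusions. I will pilot the mutant first, checking for reproducible profiles, and report intensity alongside r.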